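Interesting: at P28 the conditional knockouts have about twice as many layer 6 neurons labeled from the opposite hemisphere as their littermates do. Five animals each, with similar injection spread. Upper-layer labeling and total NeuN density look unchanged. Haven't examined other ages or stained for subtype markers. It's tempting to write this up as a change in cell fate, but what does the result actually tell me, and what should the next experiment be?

It shows that more layer 6 neurons have an axon reaching the opposite hemisphere at P28. That could reflect changed fate, but also larger arbors taking up more tracer, or failed pruning. In mouse somatosensory cortex, most early layer 6 callosal axons are transient, so keeping them could alone explain a doubling. Total NeuN is too coarse to exclude altered survival or migration.

1. Stain your existing sections for TBR1, FOG2, CTIP2 and SATB2. Traced cells retaining corticothalamic markers would favor altered wiring.
2. Make the next experiment tracing at P5, collecting at P10. Saturate the callosum itself, since cortical injections miss many transient axons. Similar early labeling that declines only in controls indicates failed pruning, while an early excess favors altered specification or guidance.
3. Include a second tracer in thalamus, with EdU at E12.5 or E13.5. A fate switch predicts that early-born callosal neurons increase at the expense of corticothalamic ones. E12.5-born neurons can escape subcortical tracing, so check that they label in controls.

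For now, describe it as increased layer 6 callosal labeling.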